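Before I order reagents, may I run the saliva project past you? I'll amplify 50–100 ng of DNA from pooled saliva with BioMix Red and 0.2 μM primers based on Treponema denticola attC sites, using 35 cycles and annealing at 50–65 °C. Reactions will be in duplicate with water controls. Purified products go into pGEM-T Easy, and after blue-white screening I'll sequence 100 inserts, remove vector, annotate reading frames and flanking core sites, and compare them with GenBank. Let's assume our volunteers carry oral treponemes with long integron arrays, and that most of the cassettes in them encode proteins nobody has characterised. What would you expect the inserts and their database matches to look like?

Since attC sites recur along an array, primers in neighbouring sites should amplify the cassettes between them, giving many product sizes. Could mispriming on other saliva DNA fool you? Some may occur at 50 °C, but you're sequencing the inserts, and stray fragments will rarely have correctly placed core sites beyond the primer sequences, so they should be easy to discard.

I'd expect mostly single cassettes, roughly a few hundred bases to a kilobase long, usually with one reading frame between partial attC sites, plus some duplicates and occasional tandem cassettes. The best matches should mainly be hypothetical proteins from T. denticola and related treponemes, with some unmatched and only a few having recognisable functions.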